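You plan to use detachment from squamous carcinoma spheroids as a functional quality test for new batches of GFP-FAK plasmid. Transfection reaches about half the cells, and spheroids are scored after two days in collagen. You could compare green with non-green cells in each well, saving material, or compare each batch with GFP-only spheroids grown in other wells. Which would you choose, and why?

Model answer: The economical design assumes that part of a treated sample remains unaffected. If that part responds more strongly than the rest, an active treatment scores as inhibitory. Splicing assays are distorted in this way when a control insert itself silences a splice site, so that weaker silencers look like enhancers.

Here the non-green cells share junctions and medium with expressing cells. Qualitative evidence suggests that they form most of the detaching population, by an unknown mechanism, so a good batch could fail the test.

I would choose separate wells, because a phenotype appearing mainly in negative cells can reverse the internal result. I would match spheroid size and transfection efficiency, subtract control detachment for all cells, positives and negatives, and judge each batch on its all-cell increase across independent transfections.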